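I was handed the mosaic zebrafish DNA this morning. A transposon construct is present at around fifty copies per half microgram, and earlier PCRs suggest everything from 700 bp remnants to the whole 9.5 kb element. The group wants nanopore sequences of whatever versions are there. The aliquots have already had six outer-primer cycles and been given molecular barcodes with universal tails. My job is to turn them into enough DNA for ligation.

My instinct is to separate sizes, but that rests on raising guessed efficiency ratios to the fortieth power, which badly overstates short-product takeover when cycling is interrupted by purification. I'll instead run four ten-cycle LongAmp rounds, extending ten minutes at 65°C. Between them, I'll clean with 1.0× beads and move 10 of the 30 µl eluate into fresh mix. That should provide enough DNA across the whole range. The evidence comes from human DNA, so I'll pilot one aliquot against limiting dilution and fractionate only if long elements disappear.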